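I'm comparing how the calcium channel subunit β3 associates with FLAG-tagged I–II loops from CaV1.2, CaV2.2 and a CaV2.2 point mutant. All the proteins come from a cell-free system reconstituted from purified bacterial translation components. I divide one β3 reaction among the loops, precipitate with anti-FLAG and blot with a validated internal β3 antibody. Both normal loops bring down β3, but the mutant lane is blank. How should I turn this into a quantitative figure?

Your present antibody is sufficient, and ordinary densitometry will answer the question. Extra epitopes matter when partners can select differently modified pools of a protein, as may happen with heavily glycosylated α2δ1 from tissue. Your translation system has no glycosylation machinery, and every loop receives the same β3. Once denatured, it should be equally detectable whichever loop captured it.

1. Spin the translation products to remove aggregates, and confirm that the mutant loop remains soluble. Set up binding reactions with equal amounts of soluble bait and equal portions of β3, saving a known fraction as input.
2. Include a control IgG precipitation and an anti-FLAG precipitation without any loop. Keep incubation times, buffer and washes identical across tubes.
3. Elute in equal volumes of reducing sample buffer. Run all the samples on one gel beside a dilution series of the input, which will establish the linear range and the detection limit.
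4. Probe for β3, and measure bait recovery with anti-FLAG. Because β3 runs near the IgG heavy chain, use a secondary antibody that does not detect that denatured chain.
5. Using unsaturated images, calculate binding as (β3 signal − β3 signal without bait) / recovered bait signal. Express the mutant value relative to normal CaV2.2 on the same blot.
6. Repeat with at least three independent sets of translation and binding reactions. Plot every replicate, and show a representative blot with its inputs and controls.

If the mutant loop is captured well and its β3 lane stays at background, report that the mutation reduces association below the detection limit under these conditions. If capture is poor, correct the bait amount and repeat before interpreting the blank. These values describe relative recovery after washing, so a claim about binding affinity would need a separate equilibrium titration.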